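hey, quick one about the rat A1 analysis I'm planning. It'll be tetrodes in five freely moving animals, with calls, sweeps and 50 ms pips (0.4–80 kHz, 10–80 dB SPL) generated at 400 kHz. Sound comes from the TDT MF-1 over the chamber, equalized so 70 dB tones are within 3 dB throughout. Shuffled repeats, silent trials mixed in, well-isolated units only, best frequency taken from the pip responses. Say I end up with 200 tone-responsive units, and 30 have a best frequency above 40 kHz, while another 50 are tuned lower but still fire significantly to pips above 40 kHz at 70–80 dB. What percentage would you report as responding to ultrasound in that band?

Your 50 lower-tuned units are the ones to check, since they could be responding to lower-frequency energy that accompanies a loud ultrasonic pip. That energy would have to reach their thresholds, perhaps roughly 20–30 dB SPL. Sampling at 400 kHz avoids aliasing, and harmonic distortion goes upward in frequency, so neither is a likely source. Abrupt onsets could produce a click, but ordinary ramps of a few milliseconds keep the splatter close to the carrier. A microphone recording at 80 dB would confirm that. Meanwhile, A1 tuning normally broadens at high levels, so these responses are quite expected.

Head position will also change the level at the ear, especially for ultrasound. With an overhead speaker and shuffled repeats, this should mostly blur thresholds and perhaps hide a few weak responses, without creating false ones.

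I'd report 40% (80 of 200 tone-responsive units) as responding to pips above 40 kHz, up to 80 kHz, at levels up to 80 dB SPL. Add that 15% (30 units) have their best frequency in that band, while the other 25% (50 units) are tuned lower and respond there at 70–80 dB.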